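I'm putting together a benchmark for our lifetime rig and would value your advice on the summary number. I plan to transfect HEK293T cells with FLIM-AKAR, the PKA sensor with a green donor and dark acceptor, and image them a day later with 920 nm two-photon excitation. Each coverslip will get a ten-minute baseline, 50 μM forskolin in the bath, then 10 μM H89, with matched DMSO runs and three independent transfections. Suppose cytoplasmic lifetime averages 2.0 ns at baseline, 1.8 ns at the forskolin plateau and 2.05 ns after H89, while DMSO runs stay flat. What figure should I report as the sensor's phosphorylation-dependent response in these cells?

I first wonder whether the additions could shift lifetime without changing phosphorylation. DMSO, bath exchange and repeated illumination are covered by the flat vehicle runs. Forskolin has no useful absorption at this excitation, and H89 absorbs in the ultraviolet, so neither should add appreciable green fluorescence or accept energy from the donor. Micromolar concentrations are also far too low for collisional quenching.

Could they act through cellular pH, which affects the acceptor? I would roughly expect a 0.2 ns artefact to need several tenths of a pH unit, reversed by H89, which is unlikely in buffered medium. A non-phosphorylatable mutant could quantify any residual, but I wouldn't require it for this benchmark.

Then there is the overshoot to 2.05 ns. That is what I would expect if resting PKA activity keeps some sensor phosphorylated, so baseline is not the true floor.

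I would report a forskolin-evoked lifetime change of −0.20 ns, or 10% of baseline, as the phosphorylation-dependent response. Alongside it, I would give 0.25 ns as the span between H89 and forskolin, including about 0.05 ns attributable to basal activity. That span is the working range in these cells, since neither drug guarantees complete phosphorylation or dephosphorylation.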